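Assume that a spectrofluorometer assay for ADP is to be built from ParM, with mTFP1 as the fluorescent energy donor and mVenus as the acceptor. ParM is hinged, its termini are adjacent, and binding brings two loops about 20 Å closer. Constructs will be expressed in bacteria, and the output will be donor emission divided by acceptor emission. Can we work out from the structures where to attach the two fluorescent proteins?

Start with how the ratio arises.

1. An excited donor transfers energy at the rate k = (1/τ)(R₀/r)⁶. Here τ is its lifetime without an acceptor, r is the fluorophore separation, and R₀ is the distance giving 50% transfer.
2. R₀⁶ is proportional to κ², a factor describing the fluorophores' relative orientation. Thus kτ = Cκ²/r⁶, where C collects the optical constants.
3. Transfer competes with ordinary decay, so its efficiency is E = kτ/(1 + kτ).
4. Donor emission scales with 1 − E and transferred acceptor emission with E. After correction for spectral cross-talk, their ratio R is proportional to r⁶/κ².
5. For one idealized geometry per state, R_bound/R_free = (r_bound/r_free)⁶ × (κ²_free/κ²_bound).

ParM's structures give the movement of attachment sites. They supply neither the fluorophores' actual separation nor their orientation, so they cannot settle the choice.

Indeed, fusion to ParM's adjacent termini gives a working sensor, whose measured ratio rises by up to about 10% with ADP in solution. It also yields more bacterial screening candidates than insertion into the closing loops. Rotation could explain the response, but so could a small distance change, and the equation does not explain the loops' lower yield.

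The ratio must therefore be measured for both designs.

6. Build terminal and insertion libraries with the same 25 pairs, crossing each fluorophore's native form and four circular permutants. Their relocated chain ends vary the attachment.
7. Desalt lysates to remove cellular nucleotides, which can saturate the sensor. Screen equal numbers with and without ADP at fixed pH, since ATP and acidity also trigger the terminal sensor.
8. Keep clones whose peaks reproducibly move oppositely, as step 4 requires, whichever peak rises.
9. Retest purified hits beside a nonbinding mutant, correcting the assay if it responds.

Choose insertions if they respond better. Otherwise, keep the terminal fusion and vary each linker over three, five and seven residues.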